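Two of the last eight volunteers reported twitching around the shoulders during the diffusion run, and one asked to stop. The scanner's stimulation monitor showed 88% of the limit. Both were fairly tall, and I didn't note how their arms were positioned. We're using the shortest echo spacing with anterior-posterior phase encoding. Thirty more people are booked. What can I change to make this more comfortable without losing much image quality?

Lengthen the echo spacing by about 10% and standardize arm position. This sounds like peripheral nerve stimulation, which some people feel well below the scanner's limit, and rapid readout switching is the likeliest cause. Aim for about 75% on the monitor. The cost is roughly 10% more distortion and usually a few milliseconds of echo time.

Have volunteers lie with their arms at their sides, hands apart and ankles uncrossed, with padding between them and the bore. Clasped hands can lower the stimulation threshold, and larger people tend to be more susceptible. Keep anterior-posterior phase encoding, since swapping it puts the readout on the axis that usually stimulates most.

Before the next booking, load the protocol on a phantom with a typical slice angle and change one setting at a time. If echo spacing barely moves the predicted stimulation, the diffusion gradient ramps are probably responsible. In that case, choose a slower gradient mode, or use longer, weaker diffusion pulses at the same b-value if your sequence allows it. An extra 5 ms of echo time costs about 7% of white matter signal at 3 T.

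Compare SNR and distortion on a willing tall colleague, including a few reversed phase-encoding b=0 images for distortion correction. If they still twitch, go down toward 65 to 70%. Should distortion then become a problem, raise in-plane acceleration one step, accepting some loss of SNR.

Then fix the protocol for all thirty and record the change, so you can account for it when including the first eight. Preserve diffusion pulse duration and separation if you're fitting microstructure models. Tell volunteers that mild twitching is harmless and ends with the scan, but that they should squeeze the call button if it's uncomfortable. Log both episodes with your MR safety lead, too.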